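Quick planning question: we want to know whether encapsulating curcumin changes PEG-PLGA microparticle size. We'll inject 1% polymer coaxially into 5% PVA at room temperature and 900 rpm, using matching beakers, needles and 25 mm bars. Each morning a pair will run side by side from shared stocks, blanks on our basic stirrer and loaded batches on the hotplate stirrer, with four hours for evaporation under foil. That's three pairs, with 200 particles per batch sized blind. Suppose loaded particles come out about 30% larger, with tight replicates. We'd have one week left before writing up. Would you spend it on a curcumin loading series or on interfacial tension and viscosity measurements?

Shared stocks, matching glassware and side-by-side runs remove most of the differences I would worry about between blank and loaded batches. Daily conditions affect both members of a pair, blind sizing deals with selection bias, and 200 particles should readily resolve a 30% shift. But every blank is made on one stirrer and every loaded batch on another, so curcumin and equipment always change together.

Could particle size feel that? Droplet breakup depends strongly on stirring, with diameter scaling roughly as speed to the power of minus 1.2 in turbulent conditions. On that approximation, a true speed about 20% lower would give particles about 30% larger. Two dials set to 900 rpm need not deliver the same speed, and different magnets and plate thicknesses can change how steadily a bar turns in viscous 5% PVA. The plates may also warm differently over four hours, even with the heating off, altering viscosity and evaporation. I don't know that these stirrers differ enough, but a consistent difference would produce exactly the tight replicates described.

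Curcumin could certainly enlarge particles, by adding solids or changing the interface. However, a loading series on the hotplate, compared with the existing blanks, would carry the same ambiguity in its zero point. Tension and viscosity measurements could suggest a mechanism, but would not show that it caused this particular size difference.

I would spend the week on three more pairs with the assignments reversed, blanks on the hotplate and loaded batches on the basic stirrer, keeping everything else the same. If the original pairs have not yet been run, alternating stirrers from the start achieves this more cheaply. If loaded particles remain larger on both machines, write up a curcumin effect, estimated from the combined data. If the larger size follows the hotplate, report that the apparent increase came from the equipment. If both contribute, report the smaller curcumin effect measured within each stirrer. That takes three mornings and leaves time for sizing before the writing begins.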